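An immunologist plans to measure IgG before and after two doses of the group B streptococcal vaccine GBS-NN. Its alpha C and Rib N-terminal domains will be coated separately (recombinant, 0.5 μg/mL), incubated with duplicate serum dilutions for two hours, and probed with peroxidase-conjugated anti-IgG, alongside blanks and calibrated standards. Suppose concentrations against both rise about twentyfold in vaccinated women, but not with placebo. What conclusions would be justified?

If this result were to mislead you despite good blanks and standards, the likeliest place would be the identity of what the IgG binds on the plate. Recombinant coating proteins can share a tag or expression-host contaminants with a vaccine, and antibodies to those would rise only in vaccinees. To explain your result, however, they would have to supply most of a twentyfold rise on both plates. With purified proteins coated at 0.5 μg/mL, trace contaminants offer very little target, and a short tag, if shared at all, is unlikely to outweigh two whole foreign domains. An unrelated protein made the same way would check this easily.

The other possibility is cross-reactivity. The alpha C and Rib N-terminal domains are related in sequence, so some antibodies may register on both plates. That is quite plausible, but they would still be vaccine-induced IgG that binds each domain. It matters only if you claim two independent antibody populations, which would require cross-inhibition with the soluble domains. Both domains are in the vaccine, so there is no reason to doubt a response to either.

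You would therefore be justified in concluding that two doses of GBS-NN are immunogenic in these women, raising serum IgG that binds the alpha C and Rib N-terminal domains about twentyfold, provided the readings fall within the calibrated range. The flat placebo group makes natural exposure or assay drift an implausible explanation. Equal fold rises need not mean equal concentrations, since baselines may differ. Bacterial killing, placental transfer, durability and protection would each need their own evidence, but the immunogenicity conclusion stands.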